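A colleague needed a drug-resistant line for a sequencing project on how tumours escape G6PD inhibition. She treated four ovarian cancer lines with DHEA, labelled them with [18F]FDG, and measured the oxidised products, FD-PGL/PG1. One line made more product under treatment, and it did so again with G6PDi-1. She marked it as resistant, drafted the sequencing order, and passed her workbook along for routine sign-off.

The order should wait, because these data do not establish resistance. Both drugs can increase FDG uptake and FD-PGL/PG1 despite inhibiting glucose-6-phosphate oxidation. Repeating with a second drug was sensible, but both can point the opposite way from G6PD depletion.

She should first test this line's lysate with and without each drug, using 30 mM glucose-6-phosphate in one set and 30 mM FDG-6-phosphate in another, with 0.6 mM NADP+ and detection at 340 nm. Suppression with the natural substrate would show that the enzyme remains sensitive, whatever the analogue does.

Next she should silence G6PD and H6PD in separate cultures, immunoblot both at about 72 hours, and label for an hour in 1 g/L glucose. The peak can be attributed to an enzyme only if its knockdown lowers it. A large fall is likely for G6PD, with little change for H6PD, although findings vary between laboratories and need checking in her line. Any claim of resistance will require evidence beyond the enlarged peak.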